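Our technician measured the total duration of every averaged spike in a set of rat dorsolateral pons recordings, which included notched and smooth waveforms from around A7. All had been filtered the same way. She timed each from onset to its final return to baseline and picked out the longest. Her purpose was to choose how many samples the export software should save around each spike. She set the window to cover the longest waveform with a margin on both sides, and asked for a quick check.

Her measurement suits the job. Total duration becomes misleading when it is used to decide which neurons are noradrenergic, because slow ordinary spikes can last just as long. In that setting, trough timing relative to the first phase separates the waveforms better. Here she is sizing an export window and assigning no cell identities, so absolute duration is exactly what matters. A long spike needs the same room whichever kind of neuron produced it. She can go ahead and export with the window she chose.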